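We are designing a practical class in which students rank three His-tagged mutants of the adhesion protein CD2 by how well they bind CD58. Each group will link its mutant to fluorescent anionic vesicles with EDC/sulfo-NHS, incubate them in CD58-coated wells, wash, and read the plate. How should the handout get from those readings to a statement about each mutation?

Fluorescence appears only after two events, attachment and binding. Schematically, signal above background = binding ability × attachment effect. Ratios therefore compare binding only when attachment affects the mutants equally, and a zero could come from either factor. Direct coupling can silence a functional viral receptor-binding domain while sparing a relative with identical lysines, which is reason to check CD2.

First remove the attachment factor: titrate the uncoupled mutants in a CD58 ELISA, with anti-His detection and blocker-only wells. Then standardize attachment, trying identical biotinylated C-terminal Avi-tags and equal loading on one streptavidin-vesicle batch. Have students interpret every blank against the ELISA.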